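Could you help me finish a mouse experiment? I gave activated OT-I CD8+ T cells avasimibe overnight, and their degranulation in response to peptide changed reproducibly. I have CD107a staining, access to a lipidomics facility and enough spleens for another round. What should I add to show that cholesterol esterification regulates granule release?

People usually confirm ester loss and survival, but that misses avasimibe's suppression of glucosylceramide synthase (GCS). Evidence comes from human CD4+ cells and is limited, so check yours.

Measure plasma membrane hexosylceramide and ceramide. Divide each mouse's treated hexosylceramide/ceramide ratio by its vehicle ratio. Values consistently below one suggest GCS suppression.

Above all, repeat the staining with vehicle, avasimibe, eliglustat and pactimibe, matching ester depletion between the SOAT inhibitors. If only eliglustat mimics avasimibe, favour GCS. If only pactimibe does, leaving sphingolipids intact, favour esterification. D-PDMP is too unselective to replace eliglustat.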